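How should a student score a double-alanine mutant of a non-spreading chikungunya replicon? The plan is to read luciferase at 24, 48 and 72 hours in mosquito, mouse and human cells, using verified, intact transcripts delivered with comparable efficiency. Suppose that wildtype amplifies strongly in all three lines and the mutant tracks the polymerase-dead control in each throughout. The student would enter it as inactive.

The score follows from the possible sources of light. Transfected RNA is translated whether or not it can copy itself, and any new copies add further signal. For a given line and time, write

S = B + M + V,

where B is instrument background plus translation of the input, M is signal from replication of the intended mutant, and V is signal from replication of any other genome, including wildtype. The polymerase-dead control estimates B, so subtracting it leaves M + V.

When this remainder is large, the reporter cannot divide it between the two terms. That is a real difficulty with a chikungunya double-alanine replicon that performs poorly in mammalian cells but gives full signal in mosquito cells, where wildtype sequence can dominate by 72 hours. A mutant that lights up only certain lines therefore needs its mutation sequenced in RNA taken from those lines at 48 to 72 hours.

In the student's case, S matches B in every line. Hence M + V is indistinguishable from zero. Neither term can be negative, so both lie below the detection limit, and there is no replication signal to assign to the wrong genome. Ordinary scoring is enough.

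1. For each line and time, divide the wildtype signal by the polymerase-dead signal. A large ratio establishes that the assay can detect replication there.
2. Calculate the same ratio for the mutant. Because the transcripts are intact and delivery is comparable, a ratio near one reflects a lack of detectable amplification.
3. Compare the mutant with the scatter among replicate dead controls, including at the final reading, when slow replication would be most apparent.
4. Record the lines, culture temperatures and sampling period, since these define the scope of the result.

With the mutant inside the control range throughout, the student should enter it as inactive in all three lines under these assay conditions.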